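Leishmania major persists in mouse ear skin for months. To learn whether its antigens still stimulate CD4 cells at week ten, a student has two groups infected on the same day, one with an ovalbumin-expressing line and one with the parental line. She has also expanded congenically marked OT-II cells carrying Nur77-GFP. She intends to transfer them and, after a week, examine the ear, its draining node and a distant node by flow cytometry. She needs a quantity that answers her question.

Start with what an encounter leaves behind. Receptor signalling induces GFP, which subsequently decays. Culture may leave residual GFP, and infection might induce some without cognate antigen. Brightness after a week can therefore be the same in both groups.

A division dye keeps a cumulative record. After n divisions, a cell retains about 1/2ⁿ of its label, eventually becoming indistinguishable from an unstained cell. The proportion reaching that state can differ around fivefold while GFP shows nothing, so it should carry the decision. The procedure follows from this.

1. Apply CellTrace Violet after expansion, immediately before intravenous injection, so the record begins at transfer. Preferably rest the cells first and note their starting GFP.
2. On day seven, process the ear and each node separately.
3. Identify donors by their congenic marker, since a dye gate would discard the strongest responders. Use host CD4 cells to define complete dilution.
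4. Compute F = 100 × fully diluted donors / all donors. Because dividing cells multiply, F describes the recovered population and does not give the share of injected cells that responded.
5. Remove the background. Culture-driven and bystander division occur in both infections, so for each node type D = mean F(ovalbumin) − mean F(parental) estimates the effect of antigen. Uninfected mice would lack the bystander contribution. A distant node is also unsuitable, because it can be just as positive even where parasite DNA is scarce.
6. Repeat the experiment, treat each repeat as a block, and require D to be reliably above zero.
7. Confirm that dye-negative donors accumulate in ears only with ovalbumin.

Cells recirculate, so locating the encounter requires an earlier harvest or an egress block after homing. The reporter's failure is unexplained and known only from expanded CD8 cells at one time point in toxoplasmosis. She can test it here by comparing GFP between her groups.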